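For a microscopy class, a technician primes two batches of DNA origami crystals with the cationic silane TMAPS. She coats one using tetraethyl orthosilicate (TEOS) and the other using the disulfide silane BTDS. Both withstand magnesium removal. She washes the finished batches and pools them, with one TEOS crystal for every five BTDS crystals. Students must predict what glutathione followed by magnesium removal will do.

**When does a TEOS-to-BTDS ratio mislead?** It can mislead when both react together, because even minority TEOS may build an uncleavable network ahead of the slower BTDS.

**Does that apply here?** It does not, because the coatings were finished and washed before pooling. The precursors never competed.

**What should students predict?** Simple proportion applies, so about five crystals in six should disassemble. Since laboratories have had mixed results with such coatings, students should confirm this by counting intact crystals in reduced and unreduced portions after removing magnesium.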